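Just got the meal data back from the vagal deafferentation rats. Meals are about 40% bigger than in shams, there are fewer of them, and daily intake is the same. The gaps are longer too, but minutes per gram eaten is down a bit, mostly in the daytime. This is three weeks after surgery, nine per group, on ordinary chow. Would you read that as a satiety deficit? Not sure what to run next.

I'd read it mainly as impaired satiation (meal termination), with compensation through fewer meals, as expected after deafferentation. Minutes per gram ignores leftover gut contents and baseline waiting time, so it tends to fall as meals grow, even with satiety intact.

1. Reanalyse first, estimating gut fullness x by adding each meal's grams and letting √x fall by k × gap/2 between meals, stopping at zero. Use one k, whichever best predicts held-out sham intervals. Model the following interval against end-of-meal fullness, group and their interaction, separately by light phase, with rat as a random effect. Shorter pauses at matched fullness would support reduced satiety. Check that this holds with k varied by 50% and with 5, 10 and 20 minute meal criteria, and omit gaps spanning a lights change.
2. Verify the lesion with CCK-8 (2 to 4 µg/kg intraperitoneally) against saline. It should suppress 30 minute intake in shams, but much less after deafferentation.
3. If the difference persists, measure gastric emptying, which surgery may alter. Then give a fixed gastric preload against saline, in both phases, and measure latency to the next meal.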